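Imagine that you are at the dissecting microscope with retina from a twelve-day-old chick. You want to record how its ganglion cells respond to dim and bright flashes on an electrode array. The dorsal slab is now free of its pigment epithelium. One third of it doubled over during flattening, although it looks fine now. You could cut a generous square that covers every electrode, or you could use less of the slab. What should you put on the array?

Choose a small, rounded piece from the part that never doubled over. The square promises more cells, but in this animal corners tend to ignite spreading depression, a wave of depolarisation moving a few millimetres each minute. One corner can cost you the entire recording, even in high magnesium. So discard the folded third, curve the whole edge before transfer, and put your orientation mark on a drawing. This is practical wisdom whose benefit has not been measured separately, so watch for a milky wave and test that flash responses stay constant.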